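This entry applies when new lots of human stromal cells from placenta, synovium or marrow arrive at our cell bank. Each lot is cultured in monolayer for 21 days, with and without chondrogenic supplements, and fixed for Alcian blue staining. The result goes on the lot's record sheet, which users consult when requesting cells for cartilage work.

1. Stain at pH 1 and photograph coded wells at 10× and 20× in brightfield and phase contrast, which reveals cell borders. Extract nothing beforehand, because extraction erases location.
2. Label each field unstained, intracellular, extracellular or mixed. This is the decisive step, since a lot that makes little cartilage can look as blue as a good one while holding the colour within its cells. Clear gaps between blue cell bodies indicate intracellular stain, whereas matrix bridges those gaps.
3. Record clumps as unresolved unless their margins show matrix, because piled cells also look dark.
4. Pass a lot only if extracellular blue reproducibly exceeds its uninduced control. Total dye cannot establish this, even per cell or after control subtraction, because induction can increase cellular staining too.
5. Report the proportion of fields with matrix, induced minus control, together with replicate scatter, so that users can recognise ties.
6. Mark the result provisional, as the supporting evidence is qualitative and comes from horse cells. Verify it after 28 days in 3D with safranin O and type II collagen staining.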